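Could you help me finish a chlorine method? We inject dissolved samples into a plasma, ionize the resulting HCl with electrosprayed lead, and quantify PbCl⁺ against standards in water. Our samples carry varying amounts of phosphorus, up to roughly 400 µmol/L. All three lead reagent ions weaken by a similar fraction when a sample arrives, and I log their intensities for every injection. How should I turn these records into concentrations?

Measure the chlorine response in your matrix before correcting anything. Inject one chlorine concentration with increasing phosphorus, and divide each blank-subtracted PbCl⁺ signal by that of the clean standard. Call this S, and call the fraction of original reagent ions remaining f.

Expect the reagent loss to be about three times the chlorine loss, so dividing by f would give high results. Phosphoric acid turns the reagent ions into PbH₂PO₄⁺, which probably goes on ionizing HCl less efficiently. That fits lead's preference for chloride, for which aqueous formation constants are a useful guide. Their falling in unison therefore tells you little about the analyte. Take a wide scan to look for the new ion.

To interpolate, fit S ≈ f + α(1 − f), where α is the converted ions' apparent relative reactivity. It may be near 0.7, but the formula is unvalidated, so fit your own. Divide each apparent concentration by its S. Finally, check blanks for chloride from the lead solution, and confirm spike recovery in actual samples.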